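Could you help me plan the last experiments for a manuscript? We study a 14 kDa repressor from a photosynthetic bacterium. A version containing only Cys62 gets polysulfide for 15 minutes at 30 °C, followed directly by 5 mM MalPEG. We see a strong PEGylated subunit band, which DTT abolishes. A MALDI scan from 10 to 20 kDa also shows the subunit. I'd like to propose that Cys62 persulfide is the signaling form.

The standard argument equates DTT-removable PEG with a preexisting persulfide, but it assumes that labeling leaves crosslinks intact. A sulfur bridge between two Cys62 residues could open during that step, giving your band even from completely dimerized repressor. Here is what I would do.

1. Make the unlabeled comparison your priority. Withdraw an aliquot just before adding MalPEG, and run it with your labeled and labeled-then-reduced samples. Use non-reducing loading buffer and no boiling.
2. Quantify that aliquot's bands. The 28 kDa intensity divided by the summed 28 and 14 kDa intensities estimates how much was crosslinked.
3. Extend the mass scan past 28 kDa, with and without iodoacetamide. Trapped persulfide adds 89 Da, but monomer peaks cannot overrule the gel, because dimeric samples can produce them in MALDI.

If the withdrawn aliquot is monomeric, your chemical assignment is reasonable, allowing for longer chains. If it is dimeric and MalPEG converts it to monomer, describe sulfur incorporation with a probable intersubunit bridge. I say probable because neither that structure nor its cleavage mechanism is firmly established.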